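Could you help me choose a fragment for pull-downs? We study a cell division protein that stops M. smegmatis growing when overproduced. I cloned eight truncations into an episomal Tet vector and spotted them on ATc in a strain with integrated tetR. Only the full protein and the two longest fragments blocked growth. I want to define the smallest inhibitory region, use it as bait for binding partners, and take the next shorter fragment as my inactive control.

Confirm that boundary before choosing either bait. ATc may only partly release TetR, so a shorter fragment could be active yet never accumulate enough to stop growth. Your "inactive" control might then bind the very partner you want, and you would subtract it as background. Extra ATc does not reliably prevent this.

Electroporate equal amounts of all eight truncations into one batch of cells without TetR, alongside the full-length construct, empty vector and no DNA. Check that the same preparations transform your TetR strain normally without ATc. For each host, divide colonies per microgram by the empty vector value, and repeat independently.

Expect inhibitory fragments to lose roughly a thousandfold without TetR, whereas tenfold means little. Begin with a cutoff around 0.01 and adjust it to your scatter, as these guides rest on limited evidence.

Your bait is the shortest fragment reproducibly positive in either assay. Your control must transform and grow normally without TetR and stay negative on ATc. Sequence its promoter and insert from repressor-free colonies, and compare tagged protein with full-length by Western blot, since an unstable fragment also looks inactive.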